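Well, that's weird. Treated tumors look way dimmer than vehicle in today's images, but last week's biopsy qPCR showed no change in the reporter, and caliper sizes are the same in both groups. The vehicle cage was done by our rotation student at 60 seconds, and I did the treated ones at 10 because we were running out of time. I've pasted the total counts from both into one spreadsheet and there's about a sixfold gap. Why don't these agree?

The exposure difference almost certainly explains it. Total counts scale with exposure time, so 60 seconds versus 10 gives a sixfold gap from identical tumors. Once you correct for that, the imaging agrees with your qPCR and calipers.

For a quick check, divide the vehicle counts by 60 and the treated counts by 10. Then reopen the original files and, if your software is calibrated, switch to radiance and export total flux in photons per second using consistent ROIs and background subtraction. That also corrects for any differences in binning or f-stop. Put all the images on the same color scale before comparing them by eye.

You shouldn't need to reimage unless the 60-second images are saturated or the 10-second ones are barely above background. On an IVIS, aim for peak pixel counts between about 600 and 60,000.

If a gap remains, compare luciferin dose and time from injection to imaging with the student, since rushing could have caught your mice before their peak. In that case, repeat tomorrow with both groups at the same delay, typically 10 to 15 minutes after 150 mg/kg intraperitoneally. For future sessions, share one saved acquisition protocol and mix treated and vehicle mice across runs, so that operator and timing can't masquerade as a drug effect.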